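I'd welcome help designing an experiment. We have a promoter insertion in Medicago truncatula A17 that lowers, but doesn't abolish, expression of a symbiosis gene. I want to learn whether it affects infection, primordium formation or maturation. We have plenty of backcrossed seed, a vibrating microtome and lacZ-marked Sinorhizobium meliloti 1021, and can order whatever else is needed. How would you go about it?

You'll be judging one organism by what it achieves with another, and the one on your shelf is there by convention. Such stocks can have deficiencies that get read as failures of whatever is being tested. Dengue researchers face this when a drug works in normal cells but fails in their standard mice, which lack interferon receptors that it possibly needs.

For you, the conventional component is 1021, which isn't especially effective on A17. It can make a partial defect look earlier and harsher, even while wild type nodulates on time. Why is unknown, and the evidence is too slim to say that your line will do this. If it does, you could overlook a role in maturation.

Since the apparent stage may depend on the strain, obtain marked S. medicae WSM419, a highly compatible partner. Inoculate mutant and wild type with each strain separately, at the same density. Examine root hair curling and infection threads around day 3, and tally primordia, white nodules and pink nodules around days 4, 10 and 18. Section pink WSM419 nodules at about four weeks. Make the genotype comparison within each strain, and name a stage for the allele only after seeing which defects hold with both.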